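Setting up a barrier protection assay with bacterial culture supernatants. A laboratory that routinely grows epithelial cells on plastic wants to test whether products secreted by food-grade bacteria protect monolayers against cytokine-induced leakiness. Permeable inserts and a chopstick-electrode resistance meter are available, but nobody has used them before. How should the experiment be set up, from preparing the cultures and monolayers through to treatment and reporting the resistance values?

Use Caco-2 cells on 12 mm, 0.4 µm inserts, with supernatants applied apically and cytokines basolaterally. Seed about 100,000 cells per insert, with 0.5 mL above and 1.5 mL below. Feed every two to three days for about 21 days, until resistance plateaus, typically above 300 Ω·cm².

Grow the bacteria overnight, record the density, centrifuge, adjust the supernatant to pH 7.4, filter at 0.22 µm and freeze aliquots. Process uninoculated broth identically. Even neutralised MRS broth harms some lines at a few percent, so titrate your broth over the full exposure time and keep to doses that leave viability and resistance at about 90% of untreated or more.

Pilot the challenge first with 10 ng/mL IFN-γ for 24 hours, then 10 ng/mL TNF-α for 24 to 48 hours. Aim for a 25 to 50% fall, raising TNF-α if necessary. Then add 1 to 5% supernatant (less if the broth titration requires it) two hours before IFN-γ and maintain it throughout. Include untreated, cytokine-only, broth-plus-cytokine, supernatant-only and cell-free inserts, using triplicates in three independent experiments.

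Read before treatment and daily afterwards. Disinfect the electrode in 70% ethanol, rinse in medium, and hold it upright with the short arm inside, clear of the cells. Resistance depends on temperature, so always allow the same 15 to 20 minutes of equilibration. Practise on spare inserts first.

Subtract the cell-free resistance and multiply by membrane area to get Ω·cm². Report baseline values and each insert's percentage of its own baseline, judging protection against broth plus cytokines with experiments as replicates. Confirm hits by 4 kDa FITC-dextran flux.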